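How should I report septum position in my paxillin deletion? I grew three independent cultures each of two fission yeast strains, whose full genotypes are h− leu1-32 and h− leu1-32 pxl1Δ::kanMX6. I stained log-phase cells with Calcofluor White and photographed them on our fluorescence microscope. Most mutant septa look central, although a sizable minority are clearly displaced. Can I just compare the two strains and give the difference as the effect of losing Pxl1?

Yes, compare them directly. The time to worry is when the strains carry a tagged cytokinesis protein. GFP-Bgs1 in particular partially rescues pxl1Δ while leaving the already centered control with nothing to gain, which shrinks the difference. Your genotypes contain no fusion, and your fluorescence comes from a wall stain, so you need no extra strains or correction.

1. Code the image files so that you score them blind. Choose fields without regard to phenotype, and include every cell whose two tips are visible and in focus.

2. For each cell with one septum, measure its length L and the distance d from the septum to the closer tip.

3. Calculate percent offset as 100 × (L/2 − d)/L. A central septum scores zero, and dividing by length lets you compare cells of different sizes.

4. Plot the distribution for each strain, and calculate the fraction above 10% in each culture. A mean alone would obscure the displaced minority. Expect something like a third in the deletion and next to none in wild type, so a majority of fairly central septa is normal.

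5. Count singly septated and multiseptated cells separately, each as a fraction of all cells. Expect approaching half of the mutant cells to be septated.

6. Subtract the wild-type frequency from the mutant frequency for each measure. Give a confidence interval using your independent cultures as the replicates, and state how many cells you scored.

Report those differences as the effect of deleting pxl1 on septum position and septation under your growth conditions. Still images show where a septum ended up, so a claim that you observed rings sliding would require time-lapse imaging. For the question you asked, the two strains and the images you already have are enough.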